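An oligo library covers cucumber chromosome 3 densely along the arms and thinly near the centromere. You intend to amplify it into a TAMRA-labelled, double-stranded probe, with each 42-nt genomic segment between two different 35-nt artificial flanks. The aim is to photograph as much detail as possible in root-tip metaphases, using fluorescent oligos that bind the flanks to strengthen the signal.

Most people would first add one secondary oligo per flank, leaving out the complements in case they anneal.

Question 1: What does that choice cost?

It costs brightness and detail in thinly covered regions. The two strands carry four distinct flank sequences, and two secondaries address only half of them. Four paint cucumber mitotic chromosomes more brightly, even though some anneal in solution.

Question 2: Is it worth making the probe single-stranded?

No. A double-stranded probe with four secondaries paints about as well as single-stranded probes with two, so two extra oligos replace that preparation.

Question 3: How should you set up this hybridization?

Order both flanks as 33-mers, omitting the 2 nt nearest the genomic segment, plus their reverse complements, all with TAMRA at both ends. Premix them at 10 μM. Combine 1 μL of this with 1 μL probe, 10 μL deionized formamide, 2 μL 2× SSC and 4 μL 50% dextran sulphate. Denature together, apply to the slide, hybridize overnight at 37 °C and wash as usual.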